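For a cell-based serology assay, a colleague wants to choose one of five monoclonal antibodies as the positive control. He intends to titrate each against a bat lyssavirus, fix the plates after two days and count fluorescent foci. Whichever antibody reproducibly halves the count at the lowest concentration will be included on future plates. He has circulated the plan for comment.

An early endpoint would be a concern if he were judging survival in mice. There, animals given one antibody dose against some lyssaviruses can outlast controls yet succumb later, and because experience differs among laboratories, a regimen should be checked for about 100 days. His antibody, however, will serve only as a plate control. It has to neutralize reliably in a two-day culture, and that is exactly what he is measuring. The plan is approved as written, and he should fix the plates on day two.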